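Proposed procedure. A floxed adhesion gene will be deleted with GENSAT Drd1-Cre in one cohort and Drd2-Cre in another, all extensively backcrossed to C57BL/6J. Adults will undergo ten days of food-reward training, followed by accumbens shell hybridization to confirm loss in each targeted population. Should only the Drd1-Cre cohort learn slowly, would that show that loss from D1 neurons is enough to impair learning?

Reviewer's comments. Strain differences are the customary objection to comparing two lines, but the shared background largely answers that.

The design does, however, equate each marker with exactly one class of cell. Specificity established at one age or site need not hold at others, and the named class then collects credit that belongs partly to another. Microbiologists meet this when they assign Listeria to lineage I from a PCR marker that some lineage III strains also possess.

Here the uncredited class would be D2 neurons. GENSAT Drd1-Cre can abolish a floxed gene's mRNA in most of them in the shell, possibly because brief developmental expression leaves a permanent deletion. Whether that extends beyond the one gene examined is unknown. If it does, your first cohort has a combined loss. Normal learning in the second would argue that D2 loss is insufficient, while leaving open that both losses are required. Please amend as follows.

1. Stain both conditionals with Cre-negative and germline-null tissue, identifying D1 and D2 cells in all four.
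2. Fix thresholds from the controls before blind scoring, since the probe may call a fifth of null cells positive.
3. Report retention in both cell types as (conditional − null)/(Cre-negative − null).
4. If Drd1-Cre lowers D2 retention, withhold the claim until you have tested an adult-restricted D1 deletion, validated identically.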